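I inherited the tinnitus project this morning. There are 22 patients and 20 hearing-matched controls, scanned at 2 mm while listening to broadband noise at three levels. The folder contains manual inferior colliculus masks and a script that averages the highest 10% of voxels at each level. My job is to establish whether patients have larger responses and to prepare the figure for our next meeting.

At this resolution a template colliculus has roughly 30 voxels, so I would be describing each person with about three. A slightly generous manual border could change all three, and I cannot assume it would do so equally in both groups. The border is therefore my first concern.

I will record my primary analysis now, have the masks redrawn with diagnoses hidden, and add an atlas mask. Each gets the existing per-level t selection, a fixed top 10% from an omnibus F-test, and a whole-mask mean. Level comparisons will use the fixed set. Amplitude is always 100 × mean coefficient / mean baseline over identical voxels.

Keeping the people and model constant, I will plot group means and differences with confidence intervals, altering one choice at a time. I also need a group test on manual-minus-atlas amplitudes, because a p-value crossing 0.05 proves no interaction. Any disagreement sends me to volumes, alignment, temporal signal-to-noise and voxel placement.

This sensitivity is not well studied, so I won't treat the atlas as truth. If the effect needs one border, I will say so. If it holds, reduced sound tolerance could still explain it.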